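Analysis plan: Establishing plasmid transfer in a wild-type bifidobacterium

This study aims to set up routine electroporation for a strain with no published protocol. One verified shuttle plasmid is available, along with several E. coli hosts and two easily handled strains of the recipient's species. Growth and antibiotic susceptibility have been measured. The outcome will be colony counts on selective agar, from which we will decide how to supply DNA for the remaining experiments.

The reference condition will be unmethylated plasmid purified from dam⁻ dcm⁻ E. coli. A standard cloning strain cannot serve this purpose because it methylates DNA. Relatedness will not count as evidence of protection: another strain's methylation may miss the recipient's restriction sites and can reduce transformation below the unmethylated level. Evidence on how often this occurs is limited, so we will allow for differences in either direction.

Each source will be tested in triplicate at equal DNA mass, using a single batch of wild-type recipient cells. A no-DNA control will reveal background growth. For each pulse, we will calculate:

Efficiency = colonies / (micrograms of DNA × fraction of the recovery plated).

We will report every replicate and each donor's efficiency relative to the reference. A donor will be adopted only if it clearly exceeds that reference. Otherwise, production will remain in dam⁻ dcm⁻ E. coli. Counts from restriction-deficient recipients will not inform this decision.

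Should a restriction-deficient derivative of the recipient with intact methylation become available, it will be the preferred donor. If all sources fail, we will examine replicon compatibility and pulse conditions.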